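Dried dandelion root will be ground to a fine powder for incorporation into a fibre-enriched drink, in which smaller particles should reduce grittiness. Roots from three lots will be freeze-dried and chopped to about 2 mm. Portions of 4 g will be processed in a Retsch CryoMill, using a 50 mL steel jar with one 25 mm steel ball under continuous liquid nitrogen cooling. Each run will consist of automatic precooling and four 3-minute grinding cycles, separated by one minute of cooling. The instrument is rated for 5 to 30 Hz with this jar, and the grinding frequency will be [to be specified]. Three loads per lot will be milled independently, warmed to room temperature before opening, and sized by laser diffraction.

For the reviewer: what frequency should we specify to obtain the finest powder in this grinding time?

With the jar, ball and twelve minutes of grinding fixed, frequency controls both how often the ball strikes and how hard. The jar travels a fixed distance, so ball speed rises roughly in proportion to frequency, and impact energy roughly with its square. Going from 25 to 30 Hz should give about a fifth more impacts, each with around 40 percent more energy. That favours the top of the range, provided the extra energy goes into breaking particles.

The main reason it might not is heat. Dandelion root is rich in inulin and sugars, which can soften and cake when warm or damp. Here, however, the root is freeze-dried, the jar is precooled, and liquid nitrogen cooling continues throughout, with pauses between cycles. The material should stay far below its softening temperature and remain brittle. Warming the jar before opening also prevents condensation from clumping the cold powder.

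The load gives no reason to slow down either. Four grams of chopped dry root should occupy roughly 10 to 20 mL, which leaves the ball room to travel while providing enough material to receive its blows. The 2 mm pieces are small relative to a 25 mm ball, and the stated rating covers this jar at full speed.

Very fine powders can eventually agglomerate as quickly as they break, so more energy does not help indefinitely. For a fibrous plant tissue milled for only twelve minutes, I would expect tough cell wall fragments to remain the limiting factor, and these coarse survivors are the particles most likely to feel gritty. Even if the size began to level off, that would more probably shrink the advantage of the highest setting than reverse it. Three independent loads from each of three lots will show how reproducible the result is.

Specify 30 Hz. I am fairly confident that it will give the finest powder available in this grinding time, and the rest of the procedure can proceed as written.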